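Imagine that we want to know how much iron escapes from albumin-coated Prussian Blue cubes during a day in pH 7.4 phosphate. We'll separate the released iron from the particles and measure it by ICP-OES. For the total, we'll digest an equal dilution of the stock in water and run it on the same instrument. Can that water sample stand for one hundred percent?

Yes, it can. You would have reason to worry if we were measuring color. With 40 nm albumin-coated cubes, going from mildly acidic water into this buffer dims the peak by around a fifth almost instantly, through reversible acid-base chemistry, so absorbance work needs its baseline in fresh buffer. But look at our instrument. The plasma breaks everything down to atoms and ions, and the blue band plays no part. Equal dilutions contain equal iron. So divide the released iron by the total in the water sample, and multiply by one hundred.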